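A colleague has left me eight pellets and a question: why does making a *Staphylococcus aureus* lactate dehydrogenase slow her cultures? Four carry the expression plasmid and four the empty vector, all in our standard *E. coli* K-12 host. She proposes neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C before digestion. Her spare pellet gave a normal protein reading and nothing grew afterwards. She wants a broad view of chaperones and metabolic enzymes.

Peptide identifications arise from protein that leaves the cells and gets digested, so their depth depends on how well lysis suits the organism in the tube. When that organism is *S. aureus*, brief TFA treatment can lose most identifications despite full killing and normal yield, and I would use bead-beating.

Here only the gene is staphylococcal. The cells are ordinary *E. coli*, where TFA performs about as well as mechanical disruption. Her protocol is the right choice.

In the hood, I will give each 2 OD unit portion 50 µL of TFA, hold it at 55 °C for 5 minutes and neutralise with 450 µL of 2 M Tris base. Then I will reduce, alkylate, dilute and digest equal protein amounts overnight with trypsin. After desalting, equal peptide loads go onto the instrument in random order.

I will search against the host proteome plus the plasmid's proteins, look over the usual run statistics, and test expression against empty vector with correction for multiple testing. I can start this afternoon.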